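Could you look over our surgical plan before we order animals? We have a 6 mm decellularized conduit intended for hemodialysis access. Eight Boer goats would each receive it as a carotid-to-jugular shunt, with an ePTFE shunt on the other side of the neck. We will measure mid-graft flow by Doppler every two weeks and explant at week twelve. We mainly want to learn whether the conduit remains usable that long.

A goat's jugulars drain its head, and both biological and ePTFE shunts can narrow the vein they enter. Grafting both sides can therefore cause brain edema and cost you the animal within about a month.

Give each goat one shunt and leave the other jugular alone. Randomize four goats to each material, two left and two right, and treat this as feasibility work.

Scan both outflow veins weekly along with the graft. If both narrow, get prompt veterinary review and check more often, however good the flow. Head swelling, dullness, head pressing, ataxia, blindness or seizures need emergency care.

If you must pair, set neurological humane endpoints and watch a few animals past four weeks first. Enroll n/(1 − p) to finish with n. A provisional loss fraction p of one third means twelve goats for eight pairs.

Section the venous junctions and outflow veins, examine the brain after early deaths, and count every implant when reporting patency. Findings are sparse and vary among laboratories, so use your early scans to check whether this applies to your herd.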